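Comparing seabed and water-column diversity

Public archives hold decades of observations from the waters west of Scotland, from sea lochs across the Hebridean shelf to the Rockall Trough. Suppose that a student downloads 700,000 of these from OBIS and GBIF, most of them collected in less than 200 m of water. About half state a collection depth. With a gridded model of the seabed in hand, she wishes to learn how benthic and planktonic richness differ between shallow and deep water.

Treat the comparison with individual grid cells as a check of its own, and flag its failures instead of erasing them. In shelf-dominated archives it can reject roughly every second record that has a depth, mostly in shallow water, and some nineteen in twenty survivors may be planktonic. A broad contour check rejects only a few in a thousand. The two must be run and reported separately, since passing the broad one says little about the fine one.

Begin with the contour. Draw a boundary with ecological meaning, such as 500 m, and exclude observations reported below that depth whose coordinates fall on the shallow side. Errors within a zone will go unnoticed. Observations without depths receive a zone from their position, along with a flag, and remain available for total richness and coverage.

For each remaining observation with a depth, find d = collection depth − cell depth, taking downward as positive. Choose a tolerance t according to the stated depth accuracy. The observation is planktonic if d < −t, benthic if |d| ≤ t, and beneath the seabed if d > t. The last class is retained but takes no part in the habitat comparison. Coastal observations with no matching cell, which are likely in narrow lochs, are counted on their own.

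Apply the procedure to a random sample before announcing any expected loss. Findings differ between laboratories, and plankton collections, open-ocean data and surveys carrying their own soundings may behave quite differently.

Then map the flagged observations and break them down by provider, station, decade and zone. Slight excesses point toward grid resolution, whereas large or uniform ones point toward metadata. Show how the totals respond to changes in t, bearing in mind that a generous tolerance has not been shown to recover most failures.

Finally, trace taxa known to live on the bottom. The classes express position rather than way of life, and low benthic richness may partly be a product of filtering.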